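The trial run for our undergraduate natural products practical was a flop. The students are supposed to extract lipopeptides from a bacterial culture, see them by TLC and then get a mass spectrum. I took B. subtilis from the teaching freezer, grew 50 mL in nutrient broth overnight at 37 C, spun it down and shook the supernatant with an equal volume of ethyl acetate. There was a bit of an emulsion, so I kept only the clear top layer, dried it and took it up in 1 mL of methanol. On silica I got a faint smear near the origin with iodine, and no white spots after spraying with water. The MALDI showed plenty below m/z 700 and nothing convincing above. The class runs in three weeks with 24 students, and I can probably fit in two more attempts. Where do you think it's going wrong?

My best bet is the strain. Teaching stocks of B. subtilis are often 168 derivatives, which make no surfactin or fengycin because sfp is defective. Borrow or order a known producer today, such as ATCC 21332 or B. velezensis FZB42, along with some surfactin standard.

The culture and extraction probably cost you too. Overnight nutrient broth gives low yields, so use Landy medium at 30 C for 48 to 72 hours, shaking 50 mL in a 250 mL flask. At neutral pH, surfactin extracts poorly and collects in the emulsion you discarded. Instead, bring the supernatant to pH 2 with HCl, chill overnight, spin, and extract the pellet with 1 to 2 mL of methanol.

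Use the first attempt to compare both strains. Before extracting, add 10 microlitres of supernatant to an oil film on water. A clear zone means surfactant is present, so any later failure lies in the workup or detection.

Run silica in chloroform, methanol and water (65:25:4) beside the standard. For MALDI, use CHCA with neat and tenfold diluted extract, looking for sodiated surfactins near m/z 1031, 1045 and 1059. Your peaks below 700 were probably matrix and medium.

Make the second attempt a rehearsal at class scale, and freeze enough acid pellets for twelve pairs. If production still fails, students can extract broth spiked with surfactin.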